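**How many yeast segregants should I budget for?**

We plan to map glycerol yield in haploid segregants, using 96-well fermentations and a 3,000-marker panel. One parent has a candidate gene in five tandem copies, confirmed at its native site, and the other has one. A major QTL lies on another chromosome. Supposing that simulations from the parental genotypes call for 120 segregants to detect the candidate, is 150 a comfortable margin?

**Best answer**

Your simulation treats inheriting a region as inheriting its repeat count. Tandem arrays can gain or lose units while the markers beside them stay unchanged, so ancestry can be called perfectly and still predict dosage poorly.

If your five-copy haplotype arrives averaging three copies, only half the parental contrast survives. With a linear effect you would need about 480 segregants, and 150 could easily miss a real contribution. Whether this yeast array changes that much needs checking.

Before fixing the number, run quantitative PCR on a first batch. Calculate f, the difference in mean copies between the offspring haplotype classes divided by the parental difference of four. A marker scan needs roughly 120/f² segregants. Then budget for counting copies in every segregant you phenotype, preferably from the fermentation itself, and rerun the simulation using the observed counts. Size the experiment for a direct regression of yield on copies within each major-QTL genotype, with both high and low counts represented in each background.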